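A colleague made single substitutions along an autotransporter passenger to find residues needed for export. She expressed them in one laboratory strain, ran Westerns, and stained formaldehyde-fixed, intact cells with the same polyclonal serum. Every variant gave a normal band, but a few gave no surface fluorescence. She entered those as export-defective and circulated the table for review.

Most people would start with this pairing of blot and stain, trusting a polyclonal to tolerate one changed residue. Yet the blot detects denatured protein, whereas staining may rely on a few epitopes of the folded form. An exported, functional mutant can go completely dark, apparently through altered conformation. The evidence is narrow and the frequency unknown, so each dark variant needs its own test.

She should treat unfixed cells at 10^9 cells/mL with 20 µg/mL proteinase K at 37°C, long enough to remove wild-type passenger while sparing a protease-sensitive periplasmic control. She should then stop digestion and blot beside untreated cells. She should also stain for a tag placed away from the substitutions, checking expression and including untagged and export-defective controls. If the passenger is normally shed, she can look for correctly cleaved protein in filtered supernatant, excluding lysis.

Exposure in one assay, preferably two, supports export. "Export-defective" requires no shaving, surface tag or release, plus successful digestion after permeabilization. Conflicting results should remain unresolved.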